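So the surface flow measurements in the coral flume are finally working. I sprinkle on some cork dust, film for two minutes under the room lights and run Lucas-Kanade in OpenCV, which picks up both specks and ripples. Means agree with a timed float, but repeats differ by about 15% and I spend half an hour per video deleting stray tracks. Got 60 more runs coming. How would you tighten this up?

I'd make the cork the only thing the tracker can see. Ripples move at their own speed, so they probably cause most of your stray tracks and some of the scatter.

- Fix the lighting first. Turn off the room lights, place flicker-free LEDs low at the sides, and mount black card above the camera so the water reflects darkness. Lock focus and exposure, starting near 1/500 s.
- Sieve the cork to about 0.5 to 1 mm and feed it evenly from upstream throughout the run. Subtract a median background and detect only small, bright specks.
- Automate the cleanup. Track forwards and backwards, rejecting errors above 1 px, tracks shorter than ten frames and strong outliers from the local median. Avoid filtering on direction, since coral wakes can reverse.
- Average within fixed grid cells before combining them, so that where the cork happens to land doesn't bias the mean.

Before the 60 runs, check the filters against a video you cleaned by hand, then film five repeats without touching the pump. If halves of the same video disagree, record for longer. If repeats only differ after restarts, check water depth and pump output, and allow more settling time. Then freeze the settings and batch process.

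If reflections persist, use fluorescent floating beads with blue light and an orange camera filter.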